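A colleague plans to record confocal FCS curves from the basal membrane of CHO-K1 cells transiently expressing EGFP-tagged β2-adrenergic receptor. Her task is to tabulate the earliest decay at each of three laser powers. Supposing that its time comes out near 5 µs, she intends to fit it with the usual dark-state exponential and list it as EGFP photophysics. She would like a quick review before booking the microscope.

Her assignment is sound. The decay that gets mistaken for blinking with this receptor lies near 1 ms and comes from diffusion inside the cell. Hers is about two hundred times faster, and no protein or vesicle crosses a confocal focus in 5 µs.

She should multiply the diffusion part of her model by the standard factor, 1 − T + T·exp(−τ/τT), and record the dark fraction T and relaxation time τT at each power. She can book the microscope and report this decay as photophysics, as planned.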